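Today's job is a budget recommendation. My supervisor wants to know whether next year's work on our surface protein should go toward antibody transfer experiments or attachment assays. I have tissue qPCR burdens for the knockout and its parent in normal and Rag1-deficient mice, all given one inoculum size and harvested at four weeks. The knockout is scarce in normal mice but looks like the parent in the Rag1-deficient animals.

A quick recommendation would fund the antibody work on the strength of a rescue we have not established. Without mature lymphocytes, this inoculum might let a strain with faulty attachment catch up. So far, I can say only that we detected no difference at one dose.

I will ask for a pilot before we commit the money. Both strains go into Rag1-deficient mice at our present inoculum and a tenfold dilution. The precedent for masking is slim, but checking costs less than a misdirected year.

If they separate where the parent still infects dependably and is easily measured, I will confirm with roughly ten fresh mice per group, including a complemented knockout. That would justify studying attachment and innate defenses, without ruling out an added antibody effect.

I also want inoculation-site samples from normal mice before and during the adaptive response. If the defect emerges with that response, and the strains remain equivalent in Rag1-deficient mice near the parent's infectious threshold, I will recommend the transfers. My memo will show every dose.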